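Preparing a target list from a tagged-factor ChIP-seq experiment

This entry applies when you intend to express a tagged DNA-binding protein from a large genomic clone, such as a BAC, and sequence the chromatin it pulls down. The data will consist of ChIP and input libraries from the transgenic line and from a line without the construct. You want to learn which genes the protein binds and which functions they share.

Watch for calls crowding into the region the clone came from. In adult male flies with BAC-expressed Atf3::GFP, this region holds around a quarter of all peaks after subtraction of input and a BAC-free control. The factor's neighbors then look like targets on doubtful evidence. How general this is has not been established, so make the count for every large transgene.

Extra copies are the likely cause. If both ChIP and input rise c-fold, subtraction leaves c × (ChIP − input), which magnifies small differences.

1. Obtain the coordinates of the entire clone, and count the peaks within them before assigning any genes.

2. Calculate N × L/G, where N is the total number of peaks, L is the clone length and G is the mappable genome size. Also count peaks in flanking windows of length L, since real sites cluster. If the clone shows no excess, keep its peaks, flag the interval and stop here.

3. If there is an excess, set the interval's peaks aside. Peaks elsewhere that share no sequence with the construct need no special treatment.

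4. To investigate, first try calling peaks by comparing the two genotypes' ChIP/input ratios. This cancels a purely multiplicative copy effect but leaves more efficient pull-down uncorrected. See whether the crowding disappears while known sites elsewhere remain.

5. Derive the factor's motif from outside peaks, and measure how often random peak-sized windows inside the interval match it. Restore peaks containing the motif if chance matches are rare enough for it to be informative.

6. Test any interval peak that matters to your conclusions by ChIP-qPCR, because a motif does not ensure binding and exclusion can discard real sites. Use a native antibody or endogenous tag in material without the transgene, which could otherwise reproduce the bias.

7. Build the target list from the outside peaks plus those restored, and report which you excluded and kept.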